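Seeing worms respond alike to glucose and to its unmetabolised mirror image, I'd have hastily blamed osmotic pressure. But L-glucose can act where equally concentrated sorbitol does nothing, possibly because it keeps glucose's chemical reactivity. My note from this reading is that a molecule stripped of one activity may still have others.

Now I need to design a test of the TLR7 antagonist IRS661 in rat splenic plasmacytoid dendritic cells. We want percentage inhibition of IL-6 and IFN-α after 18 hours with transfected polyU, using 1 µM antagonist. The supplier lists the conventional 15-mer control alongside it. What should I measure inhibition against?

The 15-mer would be my L-glucose, trusted for what it supposedly can't do. In the corresponding mouse cells, 1 µM can elicit both cytokines and add to polyU-driven IL-6, yet look inert on agonist-driven IFN-α. The sugar mimics its treatment and shrinks the effect, whereas this oligo opposes its treatment and would enlarge it. In rats I can only suspect that.

Nor will just any unrelated substance replace it, since I need to match the backbone. I'll use a fully phosphorothioated 20-mer scramble of IRS661 at 1 µM, free of the inhibitory motif, CpGs and guanine runs. Before it becomes my reference, it must match vehicle on both cytokines in plain medium, with transfection reagent alone and with polyU.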